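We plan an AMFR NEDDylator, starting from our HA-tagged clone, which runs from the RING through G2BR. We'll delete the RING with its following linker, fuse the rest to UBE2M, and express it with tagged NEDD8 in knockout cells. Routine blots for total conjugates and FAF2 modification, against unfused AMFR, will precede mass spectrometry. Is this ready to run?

**Best answer:** “Delete the RING and keep the rest” made me pause, because a conservative cut can leave behind something that smothers the activity you want. Do that to full-length AMFR and you get a fusion that is expressed, retains its membrane region and hardly labels anything. The reason is unsettled, but much shorter cytosolic fusions work, which is why people compare several boundaries.

For that to affect you, the extra sequence would have to be in your construct. Your clone begins at the RING, downstream of all the transmembrane helices. Once the RING and linker are gone, you have CUE through G2BR, a compact fragment that labels even membrane-anchored FAF2. It is the one to choose when making a single AMFR fusion.

Make the deletion, run your usual blots and go ahead with the screen.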